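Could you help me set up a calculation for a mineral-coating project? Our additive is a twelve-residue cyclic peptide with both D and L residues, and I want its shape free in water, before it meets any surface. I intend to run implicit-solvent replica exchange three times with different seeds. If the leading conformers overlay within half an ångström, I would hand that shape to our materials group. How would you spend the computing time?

Spend it on different protocols. For unbound cyclic peptides of about 7–10 residues in implicit solvent, repeats resemble each other more than different protocols do, and they can settle on the same non-native shape. Your ring is longer than that established range, so assume a tight overlay could mislead you too.

1. Set up two replica-exchange jobs in OBC solvent, one with Amber96 and one with Amber14SB. Give each eight 1 μs replicas over 300–455.5 K, exchanging every 1 ps.
2. Add two 10 μs simulated-tempering jobs, Amber96/OBC and Amber14SB/GBN2, with eight temperatures over 300–500 K and exchanges every 6 ps.
3. Remove each job's opening tenth and merge equally many 300 K frames from all four.
4. Superimpose the backbones, retain principal components explaining 80% of the variance, and cluster with HDBSCAN.

Wrong basins tend to vary with protocol, so merging dilutes them. Most of the shorter rings come out near-native, though the accuracy at twelve residues is unsettled. Give the materials group the centroid of the largest merged cluster as their working model.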